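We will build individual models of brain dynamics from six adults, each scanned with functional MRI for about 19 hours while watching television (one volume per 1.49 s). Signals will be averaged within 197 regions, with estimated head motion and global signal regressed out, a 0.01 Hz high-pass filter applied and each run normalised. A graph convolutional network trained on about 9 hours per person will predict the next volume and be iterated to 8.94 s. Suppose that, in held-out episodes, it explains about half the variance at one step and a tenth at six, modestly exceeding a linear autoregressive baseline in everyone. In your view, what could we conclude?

Let's follow the signal through each step and ask what could add predictability. Head movement can leave slow signal changes that motion regression misses. However, the high-pass filter removes drifts slower than about 100 seconds, global signal regression removes much of the widespread movement and breathing signal, and regional averaging dilutes local edge effects. To explain our result, the remainder would have to supply a large share of all regional variance in all six people. Some contribution is plausible, but dominance is unlikely.

Could the cleaning itself create the forecast? Filtering mixes neighbouring times, but we remove only about 3% of a frequency range extending to 0.34 Hz, far too little to make noise half predictable from a short history. There is no low-pass step to smooth adjacent volumes. Global regression changes correlations between regions, and normalisation sets each run's offset and scale, but both models receive the same data.

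Then we have our label, which is blood oxygenation. It spreads neural events over several seconds, so adjacent volumes naturally resemble each other. A correlation of about 0.7 between them would already explain half the variance. That makes the linear baseline the right comparison, since it can exploit this smoothness too, and we have included it.

We can conclude that these individual models capture reproducible short-term structure in the processed BOLD signal, generalise to new episodes and forecast modestly better than this linear baseline in all six people. Most of the predictability is already available to the linear model, and little remains by nine seconds. The gain could reflect either nonlinearity or information shared between regions, depending on how the baseline is built, so it does not by itself establish nonlinear neural dynamics. As a forecasting result, it stands.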